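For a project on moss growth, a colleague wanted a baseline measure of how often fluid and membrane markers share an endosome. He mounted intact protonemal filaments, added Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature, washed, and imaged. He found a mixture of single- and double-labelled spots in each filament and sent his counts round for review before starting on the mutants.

Dyes added to a walled cell together need not reach its plasma membrane together. The wall can retain them differently by charge and size, and vesicles made in the interval carry mainly one label. His baseline may therefore understate shared traffic, however reproducible it is.

The essential change is to load both dyes while cold holds endocytosis still.

1. Choose regions with a clear view between chloroplasts. In Chara, a window is made at least a day ahead with three minutes of intense blue light, but he should not assume that this suits moss.
2. Chill the filaments in their medium for ten minutes.
3. Apply 2 mM Alexa 488 hydrazide mixed with 10 µM FM4-64 for 45 minutes on ice. Withholding either until warming defeats the purpose. Much less Alexa is hard to see, and much more raises wall background.
4. Wash in ice-cold dye-free medium, initially for ten minutes. Image a sample immediately. Residual wall signal is acceptable, but cytoplasmic spots should be absent.
5. Transfer to room temperature for about 40 minutes.
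6. Scan quickly enough that moving particles line up between channels.
7. Calculate double-labelled spots divided by total Alexa-positive spots for every cell. List Pearson's coefficient separately, since intensities can correlate modestly even when almost every spot contains both dyes.
8. Repeat with warm loading and an identical chase.

If cold loading removes most of the discrepancy, he should describe it as a probable effect of staining or detection. If it does not, he should prolong loading until overlap is stable and examine detection limits before invoking separate routes. A shorter pulse is unlikely to help, because the first vesicles form unseen during the loading and washing that Alexa requires.

These settings have only modest support, from Chara, and wall retention remains a hypothesis. He needs to establish the loading time in moss and verify that chilled filaments resume uptake and growth.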